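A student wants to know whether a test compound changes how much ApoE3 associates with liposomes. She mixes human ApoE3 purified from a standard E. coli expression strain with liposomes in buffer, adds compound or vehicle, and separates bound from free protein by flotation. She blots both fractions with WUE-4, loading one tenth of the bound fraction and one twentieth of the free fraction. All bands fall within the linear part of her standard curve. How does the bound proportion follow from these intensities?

Start with what produces a band. Its background-subtracted intensity is S = k × p × A, where A is the ApoE in the fraction, p is the portion loaded, and k is the signal per unit of protein. Intensities can be compared as amounts only when the lanes share k.

With WUE-4, that condition can fail for ApoE made by mammalian cells. Sialylation lowers k and can differ between medium and lysate or between treatments, so those samples need neuraminidase and mock digests. This protein, however, came from ordinary E. coli, which does not sialylate it, and nothing in the mixture can add sialic acid. The same k applies throughout, and digestion would have nothing to remove.

Ordinary densitometry therefore holds. Writing B and F for the bound and free intensities, the amounts are 10B/k and 20F/k. Dividing the bound amount by their sum cancels k:

Bound proportion = 10B / (10B + 20F) = B / (B + 2F).

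She should calculate this for each replicate and compare compound with vehicle directly.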